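Dear colleague,

Negative-stain electron microscopy is meant to show what a protein has assembled into. Yet the large bundles that zinc makes from vimentin scarcely appear, probably because they fail to stick to the specimen grid or are washed off. Successful assembly looks like failure.

Purifying enzyme compartments from bacteria can mislead too. When cells contain two kinds, each kind's procedure can recover its own enzyme activity and none of the other's, for unknown reasons. In both cases, absence from the preparation passes for absence from the source. Now consider your project.

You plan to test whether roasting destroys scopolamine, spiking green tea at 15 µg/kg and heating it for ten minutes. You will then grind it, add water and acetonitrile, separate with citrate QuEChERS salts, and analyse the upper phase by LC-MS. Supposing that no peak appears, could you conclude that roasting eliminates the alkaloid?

Your upper phase, like the grid, displays only what reaches it. The water underneath resembles the discarded rinse, and probably retains scopolamine, which is protonated at citrate pH. Adding water markedly reduces the signal, so you might credit the oven with a loss caused by extraction.

Unlike the microscopist, you can keep your instrument and simply omit the water. Shake 2.5 g in 20 mL of acetonitrile for 30 minutes before adding 1.6 g of salts. Include unroasted spiked tea, and tea spiked after roasting, both of which should give clear peaks. Bring water back only if comparing raw areas both ways justifies it.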